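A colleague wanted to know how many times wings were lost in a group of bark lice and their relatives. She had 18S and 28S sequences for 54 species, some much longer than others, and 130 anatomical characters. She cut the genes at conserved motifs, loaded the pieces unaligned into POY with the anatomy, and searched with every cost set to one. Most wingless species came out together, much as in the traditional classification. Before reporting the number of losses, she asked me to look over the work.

The count cannot be trusted yet. POY chose the alignment and the tree together, so nucleotides were free to slide into positions that suit the anatomy. If wingless species share convergent reductions, molecular evidence against grouping them could disappear, even with every cost at one. Similar sequence lengths can also unite unrelated species.

The essential repair is to settle homology before searching. She should align to secondary-structure templates, within groups and then across them, folding doubtful regions with Mfold or RNAalifold and confirming stems by compensatory substitutions. Regions that align confidently across all species, usually most sites, keep their gaps and enter as prealigned, with equal costs and gaps as a fifth state.

Only ambiguous regions stay unaligned, each in its own fragment, with variable stem tips joined to their terminal loops. Alternative structures and insertions in different helices need separate fragments. Presence of a helix is one character, and nucleotides of novel helices without counterparts are excluded.

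She can then search everything together with anatomy weighted one. Any other cost scheme should apply only to ambiguous regions, with anatomy weighted by molecular tree length under that scheme divided by that under equal costs. The preferred scheme minimizes (combined length − sum of separate partition lengths) / combined length. She should report Bremer support, since resampling fragments is not comparable with resampling sites. Neither reflects alignment uncertainty.

Before counting losses, she should analyze fixed sites, all sequences, and anatomy separately, and try a second anatomical matrix with and without constraints. Strong molecular clades that vanish as implied alignments follow the anatomy are a warning. Her original tree may be shorter merely because its alignment was freer.

The evidence for this approach is limited and concerns stability, not accuracy. Structural mistakes become fixed and anatomy can still influence ambiguous regions, so she should report whether the count changes among these trees.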